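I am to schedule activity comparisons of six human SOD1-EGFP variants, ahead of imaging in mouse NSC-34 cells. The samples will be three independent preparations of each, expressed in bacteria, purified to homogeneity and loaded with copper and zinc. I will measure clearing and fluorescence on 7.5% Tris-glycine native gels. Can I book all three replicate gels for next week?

I will be attributing all the activity at one spot to one protein, and replicates would only repeat the error if something else ran there. Free plasmid gets overcounted that way in capillary electrophoresis when lipid particles share its peak. With mouse lysates on this gel, host SOD1 crowds SOD1-EGFP and inflates its activity, so I would need time to reclone with tdTomato.

That requires host enzyme in the sample, though. These are pure proteins that have never been inside a mouse cell. I will keep EGFP and book the three gels, running one preparation of every variant on each, with wild type alongside for normalisation.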